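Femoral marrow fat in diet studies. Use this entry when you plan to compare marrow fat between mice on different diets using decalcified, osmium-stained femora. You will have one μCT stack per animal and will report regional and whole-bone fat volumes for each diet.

1. Check every bone's cross-sections for a broken cortex, blind to diet, regardless of storage or shipping. In tibiae from females with drug-expanded fat, proximal rupture lowers proximal and total readings and can obscure strong effects.
2. Never pass a bone on good staining elsewhere. Those tibiae show no detectable distal deficit.
3. Compare broken and intact femora by region within each diet, because the loss is not established for femora.
4. Report totals and affected regions from intact bones, showing pooled values alongside, since pooling alone could conceal a dietary difference.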